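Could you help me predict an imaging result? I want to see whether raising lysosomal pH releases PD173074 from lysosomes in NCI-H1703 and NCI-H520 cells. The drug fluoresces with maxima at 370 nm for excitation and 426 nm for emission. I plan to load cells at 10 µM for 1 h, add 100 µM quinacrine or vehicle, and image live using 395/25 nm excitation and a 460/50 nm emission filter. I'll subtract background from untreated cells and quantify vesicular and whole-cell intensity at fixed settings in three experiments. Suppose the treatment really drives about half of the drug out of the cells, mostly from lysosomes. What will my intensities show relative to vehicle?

Losing half the drug should, by itself, roughly halve whole-cell intensity and dim the vesicles even more. That prediction assumes that PD173074 is the only added fluorophore seen in the channel. Neither untreated background cells nor vehicle controls test this, because neither contains quinacrine.

Quinacrine is a bright acridine dye that accumulates in acidic vesicles. It absorbs well across the excitation band of about 383 to 408 nm. Its emission peaks near 500 nm, but the blue side extends into the filter's range of 435 to 485 nm. To cancel the expected decrease, it need only supply half the original drug signal. It is applied at ten times the drug's concentration and can reach millimolar levels or more in lysosomes, while the filter misses the drug's own 426 nm peak. Even if only roughly a tenth of quinacrine's emission passes, it could readily replace the lost signal, in the very same vesicles.

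Quinacrine also absorbs where PD173074 emits, so it could quench the remaining drug, and it can quench itself when concentrated. These effects make the size of the net change uncertain, but are unlikely to remove the contribution of so much dye. They also mean that subtracting quinacrine-only images would give only an approximate correction.

The likeliest result is that vesicular and whole-cell intensities will be similar to or higher than vehicle, probably higher, despite the real loss of drug. This would falsely suggest retention or increased uptake. Imaging quinacrine-only cells at the same settings would reveal the interference. For the release experiment, pH should instead be raised with a nonfluorescent agent, such as roughly 100 nM bafilomycin A1 or 10 to 20 mM ammonium chloride, with agent-only controls. If quinacrine itself must be tested, cellular PD173074 should be measured by LC-MS.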